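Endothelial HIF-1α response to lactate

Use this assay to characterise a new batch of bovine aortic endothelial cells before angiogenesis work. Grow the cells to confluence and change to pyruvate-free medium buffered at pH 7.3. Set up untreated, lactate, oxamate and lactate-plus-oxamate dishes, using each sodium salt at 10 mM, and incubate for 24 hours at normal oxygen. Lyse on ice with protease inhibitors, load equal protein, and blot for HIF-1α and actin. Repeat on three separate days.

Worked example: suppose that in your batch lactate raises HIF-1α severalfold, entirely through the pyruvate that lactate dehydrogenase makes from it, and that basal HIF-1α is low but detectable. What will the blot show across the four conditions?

Lactate enters through monocarboxylate transporters, and lactate dehydrogenase oxidises it to pyruvate. In this example, that pyruvate slows the prolyl hydroxylation that marks HIF-1α for destruction, so the protein accumulates despite normal oxygen. Oxamate inhibits the dehydrogenase and therefore cuts off this route.

Could oxamate raise HIF-1α by itself, by backing up pyruvate made from glucose? It would need to cause a sustained rise comparable to that from added lactate. Inhibiting the enzyme also limits NAD⁺ regeneration and slows glycolysis, while pyruvate can still enter mitochondria or escape into the pyruvate-free medium. A comparable rise is therefore unlikely, and the oxamate-only dish provides the baseline for judging the combination. Because inhibition is competitive, a little of the lactate response may survive.

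With actin even across the lanes, expect a faint HIF-1α band at about 120 kDa in untreated cells, a severalfold stronger band with lactate, a near-basal band with oxamate alone, and a band at or close to the oxamate-only level with lactate plus oxamate.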